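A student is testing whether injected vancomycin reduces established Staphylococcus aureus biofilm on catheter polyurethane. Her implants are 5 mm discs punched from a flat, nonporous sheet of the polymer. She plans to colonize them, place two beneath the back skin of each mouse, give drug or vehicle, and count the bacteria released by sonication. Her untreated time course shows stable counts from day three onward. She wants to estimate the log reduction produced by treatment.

Question 1. Does the shape of her implants call for a change of plan?

It does not. Shape causes trouble when hollow catheter segments are buried under skin for systemic treatment. With no flow, the lumen becomes plugged by tissue and immune cells, which can protect the bacteria within and conceal drug activity. Such segments should be split lengthwise before inoculation and laid with the lumen down. Her discs are flat and nonporous, so they have no channel to become blocked and nothing to open. She can use them as they are.

Question 2. How should she carry out the experiment?

She coats the discs with serum overnight, incubates them with about 10⁶ cells/mL for 90 minutes at 37°C, and rinses off loose cells. Plating spare discs confirms that the starting loads are similar. She implants the rest without overlap, in the same positions in all groups.

On day three, her measured plateau, she collects discs from a pretreatment group and starts dosing the remaining mice. Intraperitoneal vancomycin at 55 mg/kg twice daily for five days is a reasonable regimen, which she should first try against vehicle in a small pilot. After treatment she removes, rinses, and sonicates every disc in the same way, then plates serial dilutions. She repeats the experiment on separate occasions.

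Question 3. How should she calculate and interpret the result?

She converts each count to log10 CFU and averages the two discs from each animal, because the mouse is the experimental unit. Subtracting the vancomycin group mean from the vehicle group mean gives the log reduction. A fall below the pretreatment level supports killing, while a difference from vehicle alone may reflect suppressed growth. If the effect is small, a blocked lumen cannot explain it. She should report it, with its uncertainty, as the activity of that regimen against biofilm on an exposed polymer surface.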